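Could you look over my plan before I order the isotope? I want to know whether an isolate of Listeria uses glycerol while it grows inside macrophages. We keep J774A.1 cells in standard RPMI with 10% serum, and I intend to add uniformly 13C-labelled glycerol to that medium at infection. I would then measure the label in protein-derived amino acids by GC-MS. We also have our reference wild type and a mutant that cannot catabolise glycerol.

Change the labelling medium first. In this system, even 2.5 mM glucose can abolish labelling from glycerol in both host and bacteria, and standard RPMI contains 11 mM. You would probably get healthy cultures and a false negative. The tracer must pass through the macrophage, and glucose may inhibit its uptake. Because these cells suffer without glucose, protect them by keeping the withdrawal short.

1. Grow the macrophages in your usual medium.
2. At infection, wash them and switch to glucose-free RPMI with 20 mM [U-13C3]glycerol and 2 mM glutamine. Run the isolate, wild type and mutant in parallel.
3. Keep every later medium change free of glucose. Dialysed serum is a reasonable, untested precaution.
4. Harvest at about six hours, comparing host viability and bacterial counts with a glucose-fed infection.
5. Separate bacterial and host protein and analyse each by GC-MS.
6. Correct for natural abundance, then calculate percentage 13C excess as 100 × Σ(i × fᵢ)/n, where fᵢ is the fraction of molecules with i of their n carbons labelled.

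Expect around a tenth of the carbon in wild-type alanine to be labelled, several times the host level. Bacterial enrichment well above the host's suggests direct use, and a fall of more than tenfold in the mutant confirms it. Look especially for triply labelled aspartate, since Listeria makes its own aspartate but can import alanine.

If the host and wild type are labelled and your isolate is not, a strain difference is plausible. If host and bacteria are both blank, suspect delivery, report the run as uninformative and repeat it after checking for stray glucose.

Evidence for the glucose effect is narrow and its threshold is unknown, so add tracer to your glucose-fed control to check it yourself. Withdrawal may also increase reliance on glycerol, so your values will not measure its contribution in glucose-fed cells.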